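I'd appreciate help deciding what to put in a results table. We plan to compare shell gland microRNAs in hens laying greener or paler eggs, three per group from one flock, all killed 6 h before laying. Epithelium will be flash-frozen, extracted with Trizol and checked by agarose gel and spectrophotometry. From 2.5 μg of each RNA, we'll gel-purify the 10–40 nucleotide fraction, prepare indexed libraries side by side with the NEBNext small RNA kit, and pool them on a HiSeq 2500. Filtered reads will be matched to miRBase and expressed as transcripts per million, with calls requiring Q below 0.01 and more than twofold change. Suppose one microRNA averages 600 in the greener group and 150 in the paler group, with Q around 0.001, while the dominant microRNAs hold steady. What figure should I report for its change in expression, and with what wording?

The ratio of your group means is 600/150, or 4, which is a log2 fold change of 2. That passes both of your thresholds.

Small RNA library preparation does distort counts, because adapter ligation and PCR favour some sequences over others, sometimes by a large factor. Here, however, you are comparing the same sequence across libraries made side by side with one kit and sequenced as a pool. Its recovery factor should be about the same in both groups and cancels in the ratio. To manufacture a fourfold difference, the bias would have to track egg colour, and nothing in your design suggests that it would. The bias matters for comparing different microRNAs with one another, which you are not doing.

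The steady dominant microRNAs also argue against a shift in the per-million denominator, and 150 per million corresponds to roughly 1,500 reads in a library of ten million, so counting noise is small.

Report a fourfold increase. In the table, give greener 600 TPM, paler 150 TPM, fold change (greener/paler) 4.0, log2 fold change 2.0 and Q ≈ 0.001, with each group's standard deviation. Suitable wording is: "Expression of miR-X was approximately fourfold higher in the shell gland epithelium of hens laying greener eggs than in hens laying paler eggs (mean 600 versus 150 TPM; Q ≈ 0.001; three hens per group)."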